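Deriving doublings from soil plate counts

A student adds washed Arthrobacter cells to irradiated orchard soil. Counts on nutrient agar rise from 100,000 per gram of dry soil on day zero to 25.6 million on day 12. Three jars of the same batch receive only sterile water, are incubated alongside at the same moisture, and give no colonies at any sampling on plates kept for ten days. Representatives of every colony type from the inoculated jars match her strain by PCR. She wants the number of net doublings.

A nonselective count N is the sum of inoculant I and other culturable organisms S. Since d net doublings give I = N0 × 2^d, where N0 is the starting inoculant count, d = log2((N − S)/N0).

S matters when residents survive irradiation and multiply after rewetting. Here, the water-only jars stayed blank throughout incubation and the colonies matched the added strain, so S is negligible. The ordinary formula therefore applies: d = log2(N/N0) = log2(256) = 8. She can report eight net doublings, and the soil needs no further treatment.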